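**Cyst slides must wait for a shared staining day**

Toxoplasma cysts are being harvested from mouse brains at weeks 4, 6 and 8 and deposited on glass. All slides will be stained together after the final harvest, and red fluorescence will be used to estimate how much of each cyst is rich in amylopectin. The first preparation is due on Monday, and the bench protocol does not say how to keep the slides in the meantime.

Fix the slides for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then keep them submerged in PBS at 4 °C until periodic acid–Schiff staining.

**Reason:** Methanol at −20 °C looks like the safe choice because alcohol keeps soluble glycogen from washing out. Amylopectin granules are already insoluble in water, and cysts fixed and held in methanol fluoresce more weakly. The trend across harvests survives, but fewer pixels clear a given threshold, so the cysts seem poorer in amylopectin.

**If some slides are already in methanol:** Compare them only with slides handled the same way. Never combine their intensities with those from paraformaldehyde slides.

**Remaining uncertainties:** The evidence for dimming is qualitative, so there is no correction factor, and the cause is unknown. Moving slides into methanol after paraformaldehyde has not been tested and may also cost signal. No maximum holding time in PBS is established. Divide one preparation between a short wait and your longest planned wait to see whether slide age changes brightness.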